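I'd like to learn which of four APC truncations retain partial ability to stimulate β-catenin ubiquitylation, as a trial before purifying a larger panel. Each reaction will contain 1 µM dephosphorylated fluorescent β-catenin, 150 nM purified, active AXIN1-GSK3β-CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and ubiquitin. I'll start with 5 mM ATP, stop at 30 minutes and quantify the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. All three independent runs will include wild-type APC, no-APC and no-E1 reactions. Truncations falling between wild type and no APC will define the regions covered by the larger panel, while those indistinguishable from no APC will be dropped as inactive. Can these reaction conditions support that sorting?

If a truncation keeps partial activity, it should ubiquitylate β-catenin faster than no APC and slower than wild type. You'd see that as an intermediate fraction, provided the reactions are still progressing when you stop them. An inactive truncation would match no APC, so let's see whether an active one could do that too.

The supplies look adequate. Even several phosphates and tens of ubiquitins per substrate would use only a small part of 5 mM ATP. APC slightly exceeds the AXIN1 complex, and starting with dephosphorylated substrate keeps the phosphorylation step in play. The no-E1 lane will show what background looks like.

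But the no-APC reaction isn't an off state. AXIN1 binds β-catenin and both kinases itself, so it can generate the phosphodegron, which βTrCP then recognizes without APC. How far could that get in 30 minutes? With 1 µM substrate, each AXIN1 complex has to process only about seven molecules, and each ligase ten. That's one substrate every three to four and a half minutes, which is quite plausible for scaffolded kinases and neddylated SCF, even allowing for multiple modifications.

So the no-APC reaction could be at or near its plateau when you stop. We haven't measured that rate, but nothing in these conditions rules it out. For illustration, if no APC reaches 90% conversion, a truncation that doubles the rate reaches 99%, and wild type can do little better. Longer chains wouldn't help, because you count each modified molecule once. Your controls would reveal the narrow window, but three repeats couldn't recover the lost rate information, and you could drop exactly the truncations you want to find.

I wouldn't rely on the 30-minute endpoint for this sorting. First run wild type and no APC as a time course, sampling at perhaps 1, 2, 5, 10, 20 and 30 minutes. Then compare the four truncations at a time when wild type is still rising and clearly separated from no APC, and drop constructs only on that comparison.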